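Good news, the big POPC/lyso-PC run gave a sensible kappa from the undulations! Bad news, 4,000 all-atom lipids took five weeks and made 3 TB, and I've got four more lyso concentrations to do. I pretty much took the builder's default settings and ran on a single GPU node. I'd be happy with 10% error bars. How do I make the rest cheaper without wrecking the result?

Drop to about 1,000 lipids, use a 4 fs step and save far less. That should give roughly seven times the throughput, or about five days for the same simulated time.

- A 1,000-lipid patch is about 17 to 18 nm wide. Halving the width also makes the slowest undulation relax roughly eight times faster. You will have few modes in the pure bending regime, so use the Watson and Brown lipid orientation spectrum, or include tilt in the height fit. If you fit the cross-spectrum between leaflets, stay nearer 2,000 lipids, since that fit needs several wavelengths long enough for the leaflets to move together.
- Hydrogen mass repartitioning allows the 4 fs step, with bonds to hydrogen constrained. Keep the force field's recommended cutoffs, because changing them alters membrane properties.
- About 40 to 45 waters per lipid is enough, so trim any excess from the builder.
- Compressed lipid-only coordinates every 50 to 100 ps are sufficient and bring storage down to around 5 to 10 GB per microsecond.
- Short benchmarks are worth an afternoon. In GROMACS, try GPU-resident updates and less frequent energy calculation. If the node has several GPUs, run one simulation on each.

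Before launching anything, try the new analysis on your big trajectory and check that it reproduces your kappa. Then analyse halves and quarters of that run to see how much time 10% really needs. Next, repeat that composition with the cheap setup. If it agrees within error, carry on, and use the small run in your series so that every point shares one protocol.

I'd start with three independent replicas of 300 to 400 ns per concentration, discarding the first 50 to 100 ns and extending only where the standard error exceeds 10%. Put equal amounts of lyso-PC in both leaflets, since flip-flop won't even them out. Run the highest concentration first, because it shows whether the softening is large enough to resolve the intermediate points.

If the small patch disagrees with the big one, fall back to 2,000 lipids and your original analysis, which should still be three to four times cheaper.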